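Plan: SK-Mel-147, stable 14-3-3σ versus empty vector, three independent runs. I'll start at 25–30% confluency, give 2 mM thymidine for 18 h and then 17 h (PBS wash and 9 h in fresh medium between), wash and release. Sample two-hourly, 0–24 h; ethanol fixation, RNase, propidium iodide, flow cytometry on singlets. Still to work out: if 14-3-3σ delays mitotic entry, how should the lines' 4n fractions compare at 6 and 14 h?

The comparison depends on both lines leaving the thymidine block together, so poor synchrony or a stall after washout is the first thing to consider. The schedule is a standard one that suits fast-growing melanoma cells. The 9 h gap lets cells clear S phase, the 17 h second block collects most at G1/S, and washing reverses the inhibition promptly. The low starting density leaves room to keep cycling. A minority of stragglers would soften both curves without reversing their order, and the 0–6 h profiles will already show the 2n peak moving through S. I have no reason to change the protocol.

At 6 h, the lines should have similar, high or still rising 4n fractions, because both are finishing replication and few cells have divided. By 14 h, most vector cells should have passed through mitosis and returned to 2n, while 14-3-3σ cells linger in G2. I therefore expect little difference at 6 h and a higher 4n fraction in the 14-3-3σ line at 14 h, with its 2n peak returning later.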